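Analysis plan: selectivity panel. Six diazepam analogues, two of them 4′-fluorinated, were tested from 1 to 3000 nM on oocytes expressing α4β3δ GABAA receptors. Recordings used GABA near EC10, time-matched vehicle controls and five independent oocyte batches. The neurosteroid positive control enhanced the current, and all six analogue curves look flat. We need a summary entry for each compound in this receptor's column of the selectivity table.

A flat curve needs repeating with flumazenil when potentiation at the classical benzodiazepine site could be offsetting inhibition elsewhere. That site requires a γ subunit, which α4β3δ receptors lack. Even the fluorinated analogues therefore have no classical-site potentiation to hide inhibition here, and the standard analysis applies.

We will divide each current by its GABA-only response, correct against the time-matched vehicle, and report means with confidence intervals. Compounds whose ratios remain near 1 will be entered as "no detectable modulation at α4β3δ up to 3 µM under these conditions."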